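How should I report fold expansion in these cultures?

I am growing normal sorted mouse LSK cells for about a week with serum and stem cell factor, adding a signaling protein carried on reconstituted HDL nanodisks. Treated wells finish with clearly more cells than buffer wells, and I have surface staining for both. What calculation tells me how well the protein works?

The usual calculation is treated divided by buffer, but that awards the protein any growth caused by its carrier. Cargo-free phospholipid/apoA-I disks can increase both total and absolute LSK counts in cultures like yours, even with no detectable β-catenin stabilization.

You might expect HDL to slow growth, making your estimate conservative. However, that suppression is mostly seen in mutant or fat-fed animals or under LDL stimulation, where HDL may be undoing cholesterol-driven proliferation.

Repeat with buffer, empty disks and loaded disks together. Match lipid composition, lipid and apoA-I doses, residual detergent and feeding, and titrate the empty disks for the whole week. Multiply each viable count by its LSK fraction to get LSK number. For both counts, report empty/buffer as the carrier's effect and loaded/empty as the protein's added effect, pairing conditions within independent experiments.

Expect the first ratio to exceed one, but check it, because the evidence is limited to one laboratory and other media or doses may behave differently.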